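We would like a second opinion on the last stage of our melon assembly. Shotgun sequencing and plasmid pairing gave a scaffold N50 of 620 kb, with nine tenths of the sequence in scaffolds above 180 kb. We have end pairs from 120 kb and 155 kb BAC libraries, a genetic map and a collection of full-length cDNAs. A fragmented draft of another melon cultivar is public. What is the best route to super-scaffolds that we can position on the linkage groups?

A BAC pair connects two points one insert length apart, regardless of what lies between them. When scaffolds are only a quarter to a sixth of that length, pairs jump over neighbors and can build interleaved chains that inflate the assembly. Such projects need intermediate links first, taken from a close relative's assembly or from fosmid ends.

In your case, nine tenths of the sequence is already in scaffolds longer than either insert. A clone cannot jump over one of those, so a pair linking two of them identifies successive large scaffolds. Go directly to ordinary BAC scaffolding.

1. Align the BAC ends to your assembly and retain pairs in which both reads place uniquely.
2. Use pairs falling within a single scaffold to estimate each library's actual insert size and spread.
3. Make joins with the 120 kb library, requiring at least two independent clones that agree on orientation and distance. Estimate each gap as the insert size minus the portions lying inside the two scaffolds. Leave conflicting joins open.
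4. Repeat with the 155 kb library.
5. Place and orient the super-scaffolds using the genetic markers. Plot genetic against physical position and inspect any disagreement, remembering that the map can also be wrong.
6. Compare total span with the genome size estimated from your starting scaffolds and unassembled reads. They should be close.
7. Count the cDNAs that align in one piece to mapped sequence, and check that the unplaced remainder is gene poor. Some small scaffolds will probably belong inside gaps.

You do not need the other cultivar's draft to make these joins, and you do not need a fosmid library. Imposing that cultivar's order would gain you little and could mask real structural differences between the melons.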